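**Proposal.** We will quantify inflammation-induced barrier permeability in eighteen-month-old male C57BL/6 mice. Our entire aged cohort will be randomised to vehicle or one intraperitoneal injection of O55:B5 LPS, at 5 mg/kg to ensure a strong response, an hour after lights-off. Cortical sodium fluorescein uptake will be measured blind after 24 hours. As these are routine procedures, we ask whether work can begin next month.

**Review.** The design secures its signal by making one harmful exposure large. That works only when there is a margin between the amount that gives a clear effect and the amount that subjects cannot withstand. Without such a margin, adjusting the amount merely exchanges missing signal for missing subjects.

Even in young males, 5 mg/kg in the evening can be fatal, while 3 mg/kg may scarcely increase fluorescein entry. I suspect that old mice, which generally tolerate LPS less well, will fare no better. You could lose animals that took eighteen months to age, and underestimate permeability by measuring only the resilient ones.

Please add a pilot before committing the cohort. Where young mice lack a usable single dose, two smaller doses can produce consistent leak with negligible mortality. The starting point is 2 mg/kg intraperitoneally, one hour after lights-off on consecutive days, with fluorescein 24 hours after the second injection. Why this helps is unknown, findings elsewhere are mixed, and it cannot be assumed safe at this age.

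Try it in a few aged mice with time-matched vehicle controls, agreeing humane endpoints beforehand and assessing each animal before its second injection. Reduce the dose if it is poorly tolerated, and release the remaining animals only when you have both survival and clear leak.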